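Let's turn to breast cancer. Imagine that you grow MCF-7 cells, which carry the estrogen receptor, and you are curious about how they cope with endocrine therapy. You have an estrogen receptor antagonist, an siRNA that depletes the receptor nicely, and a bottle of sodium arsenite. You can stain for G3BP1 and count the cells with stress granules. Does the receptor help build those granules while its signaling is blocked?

Most of you would reach for 500 micromolar arsenite, and you could easily miss the answer. Think about the androgen receptor. Enzalutamide primes prostate cells to make granules at around 20 micromolar, a dose that produces none unaided. Under that gentle combination, knockdown slows assembly. Go past about 100 and the difference is gone, probably because such stressed cells no longer need the help.

Estrogen receptor knockdown can cause a similar delay, so borrow the logic. Give your control-siRNA cells antagonist or vehicle for a day. Try 0, 10, 20, 50 and 100 micromolar arsenite for an hour. Pick the smallest dose at which the pair gives obvious granules and neither does alone. Only then compare knockdown with control.

And watch the clock! Fix at 30, 60 and 75 minutes. You are looking for an early gap that closes, so a single late coverslip would fool you. If it closes, say that assembly is delayed. These numbers come from one prostate line and one siRNA, so follow your own controls' pace and repeat with another siRNA.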